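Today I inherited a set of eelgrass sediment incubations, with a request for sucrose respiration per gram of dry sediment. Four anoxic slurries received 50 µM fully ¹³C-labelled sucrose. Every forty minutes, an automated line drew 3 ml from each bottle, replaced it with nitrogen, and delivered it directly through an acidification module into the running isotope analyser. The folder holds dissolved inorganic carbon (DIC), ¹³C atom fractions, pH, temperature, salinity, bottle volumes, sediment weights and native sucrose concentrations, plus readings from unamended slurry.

My first question is whether these readings describe the bottles at the logged times. They might not if subsamples had sat in vials with leftover sucrose, since cells can keep making labelled CO₂ even after mercuric chloride is added. Stored vials would need frozen partners to show how much substrate had really gone. Here, the line fed each sample straight into acid and the analyser. Nothing waited, so I can use the ordinary calculation.

1. I will take the natural ¹³C atom fraction from the unamended slurry and calculate E = [DIC] × (sample atom fraction − natural atom fraction) for every reading. E should start near zero.

2. I will multiply E in µmol per litre by the litres of water in the bottle at that time, giving dissolved excess ¹³C in µmol.

3. I will estimate labelled headspace CO₂ from carbonate equilibria and CO₂ solubility, using pH, temperature and salinity. The headspace grows by 3 ml with each draw.

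4. I will sum the dissolved and headspace amounts, then add the label carried off earlier, which is E × 0.003 litres for each previous withdrawal.

5. I will plot that total against hours and fit the initial linear stretch separately for each bottle. A late plateau could reflect sucrose running out and does not belong in an initial rate.

6. I will divide each slope by the labelled fraction of the pool, 50 / (50 + native sucrose in µM), because the cells also respire the sediment's own sucrose.

7. I will divide by the dry sediment mass, which accounts for the water added to make the slurry.

The result is µmol of sucrose carbon per gram per hour, and dividing by twelve gives sucrose equivalents. I will report the mean and standard deviation of the four bottles as potential rates in amended slurry.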